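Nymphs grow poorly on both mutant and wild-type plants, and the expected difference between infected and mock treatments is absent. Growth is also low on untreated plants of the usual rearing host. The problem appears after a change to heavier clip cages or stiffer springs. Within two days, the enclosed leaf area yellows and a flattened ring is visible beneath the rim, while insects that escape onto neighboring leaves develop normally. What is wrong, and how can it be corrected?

The new cages are almost certainly crushing the leaf. The flattened ring and yellowing indicate that the rim is damaging veins and restricting transport, so nymphs are feeding on dying tissue. That would mask any genotype or infection effect, so those comparisons need repeating.

Go back to the old cages if you can. Otherwise, bend or replace the springs until they only just hold, and add soft foam rings about 3 to 5 mm thick to both rims. Support each cage on a stake or wire so the leaf carries no weight and keeps its natural angle, and avoid clamping major veins.

Before repeating, compare modified and current cages on the rearing host, with about six of each left empty and six holding nymphs. Yellowing under empty cages confirms that the hardware is responsible. The fix has worked if the tissue is green and unmarked after three days and nymphs grow at their usual rate. If the ring disappears but yellowing persists, look for shading or condensation and enlarge the mesh windows. Check too that the smallest nymphs cannot slip under the looser seal.

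For leaves that still bruise, use organza sleeves closed over cotton at the petiole, or cage whole plants. In longer assays, moving clip cages to fresh tissue every three or four days, equally across treatments, also limits damage.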